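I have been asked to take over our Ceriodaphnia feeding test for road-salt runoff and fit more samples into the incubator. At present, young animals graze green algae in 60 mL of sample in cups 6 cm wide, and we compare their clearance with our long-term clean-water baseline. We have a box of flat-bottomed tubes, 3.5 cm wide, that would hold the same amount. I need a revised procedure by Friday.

Keeping 60 mL sounds safe, but I should work out the shape of the water. It stands about 2.1 cm deep in a cup and 6.2 cm in a tube, so depth over diameter jumps from 0.35 to 1.8. Daphnia and Moina swim more slowly and clear less as that ratio rises. If Ceriodaphnia do likewise, I could blame runoff for inhibition caused by my tubes. Oxygen checks and algae-only blanks would give me no warning, since the change lies in the animals' feeding.

My simplest option is to keep the ratio and add shelves. If we need tubes, I will first run them beside cups in clean water, with about six grazed vessels and six blanks of each. I will match animal size, density, starting food and mixing. Clearance is volume × ln(final blank density/final grazed density), divided by animal number and duration.

This species and these dimensions lie outside the evidence, so I cannot borrow a correction factor. Tubes will need their own baseline, and every sample will need clean-water animals in the same geometry.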